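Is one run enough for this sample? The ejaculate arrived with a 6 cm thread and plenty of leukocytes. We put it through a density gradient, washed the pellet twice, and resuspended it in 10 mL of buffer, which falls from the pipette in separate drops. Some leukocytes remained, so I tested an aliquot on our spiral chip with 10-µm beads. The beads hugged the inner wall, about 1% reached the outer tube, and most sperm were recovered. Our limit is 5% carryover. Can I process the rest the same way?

Yes, go ahead with a single run.

A 6 cm thread would matter if you were loading unwashed semen. In that case, even a 50-fold dilution can leave most large particles exiting with normally focused sperm, possibly because gel-like material takes their place at the inner wall. Such samples need a pass or two just to condition the fluid before further passes can clean them.

Your cells, however, have been through a gradient and two washes and are now in freely dripping buffer. The thread length describes seminal fluid that you have already removed. Your beads also sit where they should, and you measured their carryover directly, so you can take the result at face value.

1. Prime the chip with buffer and clear any bubbles.
2. Gently mix the remaining bead-free suspension, note its volume, and count sperm and leukocytes.
3. Run it at the flow rate you used for the aliquot. Expect about half the liquid in the outer tube, and check that this comfortably exceeds your dead volume.
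4. Measure the collected volume and count both cell types again, using a leukocyte stain. Beads are imperfect substitutes for cells, so this is the count to report.
5. Calculate carryover as (outer leukocyte concentration × outer volume) / (input leukocyte concentration × input volume). The same calculation with sperm concentrations gives recovery.
6. Accept the fraction if carryover is below your 5% limit. If real leukocytes narrowly miss it, run the outer fraction again as an ordinary second cleanup.

There is no reason to schedule four passes in advance. Each additional run takes time and loses some sperm, and your test indicates that the first already does the job. If the downstream work needs live or motile sperm, assess that on the final fraction, since the spiral does not select for either property.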